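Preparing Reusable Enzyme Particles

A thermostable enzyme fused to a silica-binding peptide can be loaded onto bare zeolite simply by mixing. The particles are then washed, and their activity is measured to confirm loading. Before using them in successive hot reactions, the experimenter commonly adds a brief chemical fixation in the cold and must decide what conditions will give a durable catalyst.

This fixation can require about 10% glutaraldehyde. The customary 0.5% seems safer for the enzyme, but may leave roughly half of it removable. Peptide binding is reversible and the mineral offers no amines, so lasting retention depends on extensive links between proteins.

Suspend 5 mg of zeolite bearing about 20 µg of enzyme in 40 µL of 25% glutaraldehyde plus 60 µL of 50 mM phosphate, pH 6. After 1.5 hours of rotation at 4 °C, give three 500 µL buffer washes.

Retention is verified by three five-minute extractions with 1 M betaine, pH 6, at room temperature, which should strip an unfixed control. Assay the input, extracts and solids. Active extracts indicate insufficient crosslinking, whereas a deficit in the total suggests inactivation or hindered diffusion.

The 10% figure rests on limited evidence and promotes clumping. Where material permits, titrate from 0.5% to 10% and adopt the lowest level that prevents elution and preserves activity. Fragile enzymes, aminated supports and longer, warmer or more alkaline treatments need their own titration.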